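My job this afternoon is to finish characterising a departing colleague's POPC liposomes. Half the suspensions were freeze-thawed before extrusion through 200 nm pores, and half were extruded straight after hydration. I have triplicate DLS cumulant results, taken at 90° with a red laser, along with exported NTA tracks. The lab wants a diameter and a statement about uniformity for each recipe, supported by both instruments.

My instinct is to put NTA on an intensity basis, but that would mislead me. Thin-shell reweighting tends to give a relative variance around 40% smaller than the DLS polydispersity index, while the diameters match no better. Both recipes might falsely appear monodisperse. I am keeping the number weighting.

Sizing tracks individually would probably overstate the spread, so I will use iterative maximum likelihood. I begin with equal bins and quit when chi-squared for the predicted versus observed mean squared displacement histogram changes by less than 1%. A lognormal, usually too narrow by comparison, earns a place only with similar likelihood.

My spreadsheet then needs fractions pᵢ = Nᵢ/ΣNᵢ, mean diameter m = Σpᵢdᵢ and relative variance RV = Σpᵢ(dᵢ − m)²/m². For every replicate, m goes next to the cumulant diameter and RV next to PDI, with weightings marked. Both widths inform my verdict, though neither is necessarily true.

If they differ beyond about 0.08, or m is over 20% low (40% for PDI near 0.3), I will run monodisperse beads and hunt for aggregates.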